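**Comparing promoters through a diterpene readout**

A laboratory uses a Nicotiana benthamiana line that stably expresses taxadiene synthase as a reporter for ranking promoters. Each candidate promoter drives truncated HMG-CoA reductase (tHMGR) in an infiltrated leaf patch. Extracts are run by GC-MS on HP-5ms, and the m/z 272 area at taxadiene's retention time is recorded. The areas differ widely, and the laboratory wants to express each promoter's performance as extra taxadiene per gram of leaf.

A selected-ion peak is the sum of everything that yields that ion at that time. In these leaves, HMGR raises a native compound, and tHMGR raises it much more. This compound runs roughly 0.1 minute ahead of taxadiene and also gives m/z 272, 257, 122 and 107. A stronger promoter may therefore enlarge the peak without adding any taxadiene.

To assign the signal, infiltrate the constructs into wild-type plants, since every leaf of the reporter line contains synthase. Include empty vector in both backgrounds. Record full scans from m/z 30 to 300, and plot 218, 203, 175 and 147 against 272 and 122. Enrichment of those four ions at the front of the peak, matching the tHMGR-treated wild type, marks the native compound.

Next, alter the temperature program or column until a blend of reporter-only and tHMGR-treated wild-type extracts gives two peaks. Quantify only the one that matches taxadiene's spectrum and requires the synthase. Subtracting the wild-type area is unsafe, because the synthase might change the native compound's abundance. Without separation, the extra taxadiene remains undetermined.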